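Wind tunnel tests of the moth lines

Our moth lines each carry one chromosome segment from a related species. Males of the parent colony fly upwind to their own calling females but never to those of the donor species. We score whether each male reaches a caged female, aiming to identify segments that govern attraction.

1. Test half of each line with F1 hybrid females and half with colony females. One segment may shift attraction while pure donors remain unacceptable.

2. Pilot this first, as support is limited and comes from flies. Hybrids must emit the donor cue and attract some colony males, though clearly fewer than colony females do.

3. Within each line, subtract the fraction reaching colony females from the fraction reaching hybrids, and seek positive values. Use other lines as the reference, because carriers may respond less to everything than colony males do.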